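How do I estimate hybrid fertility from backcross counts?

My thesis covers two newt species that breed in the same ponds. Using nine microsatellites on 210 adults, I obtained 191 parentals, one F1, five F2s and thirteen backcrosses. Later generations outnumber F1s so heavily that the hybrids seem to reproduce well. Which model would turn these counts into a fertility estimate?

First establish that you have any hybrids. On a panel this small, chance sharing of allele lengths can make NewHybrids mislabel about a tenth of purebreds, which could cover your nineteen. Rates vary, so simulate purebreds from clean reference populations, classify them as before, and multiply the mislabeled fraction by 210. Your total must exceed that by more than its uncertainty. Next, see whether those newts keep their labels under Structure (K = 2) and when you change the sample set, then seek genome-wide SNP confirmation. Until then, these counts support no conclusion about fertility.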